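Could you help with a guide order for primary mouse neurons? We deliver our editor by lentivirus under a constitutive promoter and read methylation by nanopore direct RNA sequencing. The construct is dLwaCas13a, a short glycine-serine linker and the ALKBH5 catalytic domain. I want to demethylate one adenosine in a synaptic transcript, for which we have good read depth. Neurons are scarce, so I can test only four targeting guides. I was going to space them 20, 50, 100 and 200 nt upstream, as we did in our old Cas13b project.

Move three of those guides directly over the adenosine. Reach belongs to the construct, so neither your delivery route nor your readout makes the Cas13b spacing applicable. Although ALKBH5 prefers single-stranded RNA, this short-linked domain can fail with a guide just 3 nt off the site.

With the adenosine as 0, choose unique 28-nt windows at −14 to +13, −9 to +18 and −19 to +8, and order their reverse complements. No position within the spacer is known to be best. Keep the 20-nt offset as a probable negative, because evidence for the narrow window is limited and you should check it in neurons.

Include a non-targeting guide and confirm editor expression. Compare the modified-read fraction at that exact base, expecting a partial drop, and inspect neighbouring sites individually. Confirm the best guide by SELECT, alongside the same guide with the inactive H204A fusion. Calculate 2^(−ΔΔCt) against an unmethylated position on the transcript and, since you have no uninduced state, the non-targeting culture. Increased product indicates demethylation.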